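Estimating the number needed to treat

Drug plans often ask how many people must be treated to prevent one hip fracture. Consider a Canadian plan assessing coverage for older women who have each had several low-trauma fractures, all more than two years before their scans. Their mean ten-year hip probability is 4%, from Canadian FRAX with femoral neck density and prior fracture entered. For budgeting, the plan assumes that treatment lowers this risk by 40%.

The answer depends on baseline risk, which FRAX understates here because it does not count fractures. After two or more old fractures, first multiply hip probability by 1.7. The baseline becomes 6.8%, so the number needed to treat is 1/(0.068 × 0.40), or about 37, rather than 63. Present both, since the multiplier is imprecise and lacks external validation.

For major osteoporotic fracture calculations, use a factor of 1.3 after either multiple fractures or a clinical vertebral fracture. One old hip fracture alone warrants neither correction.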